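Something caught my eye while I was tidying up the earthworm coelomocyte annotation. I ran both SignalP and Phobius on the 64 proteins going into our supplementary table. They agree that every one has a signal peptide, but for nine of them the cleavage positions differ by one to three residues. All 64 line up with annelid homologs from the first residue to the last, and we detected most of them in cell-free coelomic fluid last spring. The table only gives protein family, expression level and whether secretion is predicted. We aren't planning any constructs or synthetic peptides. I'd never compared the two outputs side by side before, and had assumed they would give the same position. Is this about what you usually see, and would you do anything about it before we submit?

Yes, that is normal, and I would submit the table as it is. The exact cleavage site is harder to predict than the presence of a signal peptide, because several plausible sites often sit close together and the two programs score them differently. Nine small disagreements out of 64 is unremarkable.

Your table only reports whether secretion is predicted, and both programs agree on that for every protein. The full-length homolog alignments and your coelomic fluid detections support those calls. The precise position would matter for something like designing a mature protein construct, but it changes nothing you are reporting.

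Just give both program versions in the methods and say that each predicted a signal peptide in all 64 proteins.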